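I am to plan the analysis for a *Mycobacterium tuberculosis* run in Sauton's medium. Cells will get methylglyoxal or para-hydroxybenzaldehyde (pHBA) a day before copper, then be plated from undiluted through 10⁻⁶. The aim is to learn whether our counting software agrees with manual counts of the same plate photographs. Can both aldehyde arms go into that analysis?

One schedule for two compounds makes me hesitate, because a fixed condition can shortchange a candidate. The protease caspase-8 looks feeble against gasdermin E in standard buffer, yet cuts it better in mild acid. Here, pretreatment should sensitize with pHBA but protect with methylglyoxal, which sensitizes when added alongside copper.

That would spoil a ranking of aldehydes, but I am comparing two counts of one photograph. Extra survivors only change which dilution is countable, and both methods still see identical colonies. I will keep the schedule, include countable plates from both arms, and plot each pair's difference against its mean.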